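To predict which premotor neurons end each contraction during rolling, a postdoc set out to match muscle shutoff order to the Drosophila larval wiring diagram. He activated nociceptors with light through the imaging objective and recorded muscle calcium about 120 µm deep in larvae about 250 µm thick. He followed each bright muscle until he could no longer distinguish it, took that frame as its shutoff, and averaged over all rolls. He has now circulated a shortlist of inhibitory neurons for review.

The shortlist should wait, because most of these recordings are unlikely to contain the event he wants. A section through half the body shows muscles either entering the C-bend or leaving it. Since larvae roll toward nociceptive input, lighting them from the objective side makes entry the usual view, at something like 80% of rolls. Muscles merge visually inside the bend while they may still be active. His shutoff order is thus probably the order in which he lost sight of them.

I recommend rebuilding the analysis as follows.

1. Choose a trigger that supplies relaxation. Activating Goro command neurons, downstream of the nociceptors, can produce both views. Staying with nociceptors means about seventy rolls for a dozen relaxing recordings.
2. Acquire around 60 frames each second to resolve a turn of about 1.6 seconds.
3. Give each roll a direction label and a separate phase label, and state the totals before any exclusions. Equal directions do not imply equal phases. Do not average across the two views.
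4. Count a muscle as active when brightening accompanies shortening. Verify in several identifiable muscles that tracked ΔF/F increases on approach to the bend.
5. Express time as (t − t0)/T, with t0 marking the centering of a middle segment's ventral midline and T the time to its next centering.
6. Read recruitment from contracting views alone, and study release in muscles emerging from the bend. List unresponsive muscles as undetected in that phase.

Before returning to the wiring diagram, confirm that segmental homologs are nearly synchronous, that activity climbs from ventral to dorsal on one side and descends on the other, and that reversing the roll mirrors the pattern.

The expected proportion has narrow support, from second instars in one setup, and the yield with Goro must be counted afresh. Lighting from the far side might reverse the bias if the imaging laser does not dominate activation, but that is untested and would need a pilot.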